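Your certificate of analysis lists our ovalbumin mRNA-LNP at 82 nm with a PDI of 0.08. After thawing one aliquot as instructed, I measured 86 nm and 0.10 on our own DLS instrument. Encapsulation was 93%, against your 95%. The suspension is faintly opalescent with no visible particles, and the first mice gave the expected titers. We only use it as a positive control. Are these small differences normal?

Yes, those differences are normal, and the material is fine to keep using as your positive control.

A shift from 82 to 86 nm is about 5%, which is within what you can expect between DLS instruments or after a single freeze and thaw. PDIs of 0.08 and 0.10 both describe a narrow distribution, and repeat readings of one sample can differ by that much. Likewise, 93% and 95% encapsulation are indistinguishable within the usual variability of a RiboGreen-type assay. Faint opalescence is simply how particles of this size scatter light. Most importantly, your titers show that the mRNA is being delivered and expressed, so no further testing is needed.

Keep the remaining aliquots at the recommended temperature, thaw each only once, and mix by gentle inversion, since vortexing and refreezing can damage the particles. Dilute shortly before dosing and stay within the stated hold time after thawing. Using the same dose, route and bleed day will keep the control comparable across experiments.

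Record 86 nm, 0.10 and 93% as your own baseline for this lot, along with the dilution, buffer and instrument settings. As rules of thumb, a later aliquot would deserve a second look if its size rose by about 20%, its PDI exceeded 0.2, or its encapsulation fell below about 80 to 85%. Your readings are comfortably clear of all three.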